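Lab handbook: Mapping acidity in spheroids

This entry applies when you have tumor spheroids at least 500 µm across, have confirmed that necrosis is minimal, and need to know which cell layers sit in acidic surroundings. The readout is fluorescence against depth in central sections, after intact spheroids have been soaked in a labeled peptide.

People usually expect staining to fade inward, which overlooks the gradual retention of pH-low insertion peptide (pHLIP) in acidic tissue.

1. Apply 2 µM pHLIP variant 3 for 24 hours, so that retention outweighs limited penetration.
2. Run non-inserting K-pHLIP alongside, because the rim labels nonspecifically.
3. Use 20 µm bins to resolve the expected moderate rim, trough at roughly 50-100 µm, and much brighter core.
4. Call that core acidic only if it lacks control labeling. Check each new line, since the evidence covers just one.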